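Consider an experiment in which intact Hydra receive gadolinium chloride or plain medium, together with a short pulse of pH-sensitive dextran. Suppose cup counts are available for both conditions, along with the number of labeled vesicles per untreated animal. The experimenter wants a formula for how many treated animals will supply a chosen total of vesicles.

Cups appear at some rate r and persist for a mean time T, so at steady state a snapshot contains C = rT cups per animal. During a pulse of length t, a fraction f of cups close, and a fraction d of the resulting vesicles are detected. The labeled yield is roughly V = r × t × f × d.

Substituting r = C/T gives V = C × t × f × d / T. For a fixed pulse, vesicles therefore scale with cups only if fd/T stays constant, which a cup count cannot check.

In intact Hydra, gadolinium can markedly raise C without detectably raising V. Longer-lived cups, failed closure or missed vesicles could each account for this, and the cause remains unknown.

For a target of N vesicles, the animal number is n = N/V. Dividing it further by the fold increase in cups risks undersupplying vesicles by that same factor.

Start with n = N/V(control) in both groups. Then count dextran puncta with and without drug, raise n if the treated yield is lower, and reduce it only for a repeatable gain.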